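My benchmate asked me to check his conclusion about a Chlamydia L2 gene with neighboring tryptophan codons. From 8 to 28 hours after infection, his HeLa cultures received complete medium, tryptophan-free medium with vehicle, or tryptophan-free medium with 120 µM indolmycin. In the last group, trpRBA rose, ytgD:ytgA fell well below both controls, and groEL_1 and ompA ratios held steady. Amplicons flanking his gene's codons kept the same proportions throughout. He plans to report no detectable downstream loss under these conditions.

His reading is sound. A flat ratio is misleading when the only treatment is medium withdrawal and the only evidence of severity is trpRBA induction or persistence, since both can occur without polarity inside a responsive gene. He, however, blocked tRNA charging with indolmycin, and those same cultures showed a known polarity response. He can finish the analysis in the ordinary way.

1. Record the primer efficiencies, which should be 95–105%, and check that reactions without reverse transcriptase show no meaningful DNA signal.
2. Average the technical wells for each amplicon, then calculate 2^(Ct5′ − Ct3′) for every biological replicate.
3. Divide each treated ratio by its matched replete ratio. Also compare indolmycin with vehicle, which isolates the contribution of the drug.
4. Do the statistics on the Ct differences, and convert the estimate and its confidence interval to fold changes. The interval tells readers how large a decline could have escaped detection.
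5. Plot ytgD:ytgA beside the target, showing all three conditions. Because ytgD is ordinarily at least fivefold lower than ytgA, it is the further drop that demonstrates the response.
6. Include the groEL_1 and ompA ratios, whose stability argues against a general loss of downstream RNA.
7. State the strain, host line, dose and treatment window with the conclusion.

Suitable wording would be, "No polarity was detected between these amplicons under indolmycin treatment that reduced ytgD:ytgA." That claim is properly bounded, since no universal severity threshold is known and an operon-wide response does not guarantee one inside each gene. It is also plausible, as even three consecutive tryptophan codons need not make a transcript polar.

Interferon-gamma would be useful if he wanted to extend the claim to host-driven depletion, and there is no loss in his target for bicyclomycin to rescue. He can write up the result he has.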